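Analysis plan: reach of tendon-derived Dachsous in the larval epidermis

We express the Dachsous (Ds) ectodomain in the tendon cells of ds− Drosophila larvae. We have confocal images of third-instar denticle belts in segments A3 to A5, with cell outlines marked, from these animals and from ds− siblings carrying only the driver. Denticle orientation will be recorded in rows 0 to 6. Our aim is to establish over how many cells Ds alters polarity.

Range will be judged against larvae in which Ds cannot signal. Distant rows can shift when Ds is driven in animals lacking its partner Fat (Ft), so taking the farthest difference between our existing groups could turn a one-cell range into two.

1. **Genotypes.** We will add ft− larvae with the same driver and construct, and ft− larvae with the driver alone, in matched backgrounds. The second baseline is necessary because ds− and ft− patterns differ, especially in rows 2–4. These crosses take priority over a wild-type positive control.

2. **Distances.** Rows 1, 2, 4 and 5 touch tendons. Rows 0 and 6 are two cells away. Row 3 lies between sources and will not determine range. Cell outlines will confirm each assignment, since tendons have gaps and mutant rows are irregular.

3. **Scoring.** A blinded observer will calculate (anterior-pointing − posterior-pointing)/(all denticles, including sideways ones) for each row in each larva. We will begin with five larvae per genotype and use their variance to set the final number.

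4. **Estimation.** For each row, the specific effect is (ds− with construct − ds− driver alone) − (ft− with construct − ft− driver alone). We will obtain 95% confidence intervals by resampling larvae within genotypes.

5. **Decision.** The range is the farthest distance at which this effect points toward the source and its interval excludes zero, provided the intervening cells also respond.

6. **Checks.** Adjacent rows in the ft− control should show no clear repolarisation. We will also compare row 0 with row 1, and row 6 with row 5. Distant changes that ignore the neighbour's polarity will count against relay.

The subtraction assumes similar nonspecific effects in both mutants. If no distant effect is detected, we will report its interval to show how much weak propagation remains possible.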